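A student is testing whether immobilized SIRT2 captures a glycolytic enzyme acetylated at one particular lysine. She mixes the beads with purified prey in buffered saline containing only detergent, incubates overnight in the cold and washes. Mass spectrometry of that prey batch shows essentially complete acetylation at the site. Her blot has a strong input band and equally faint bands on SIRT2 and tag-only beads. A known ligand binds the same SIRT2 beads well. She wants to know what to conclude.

Start with what produces each band. Let P be total prey and f the fraction carrying the acyl group. Let a and b be the fractions of modified and unmodified prey that remain specifically bound after washing. The input reports P, whereas the bound amount above background is

B = P × [f × a + (1 − f) × b].

Enzymes often hold substrate better than product, so b may be much smaller than a. A faint bound band can therefore reflect either a small a or a small f. With endogenous prey, cellular sirtuins can drive f close to zero before harvest, which is the reason to give living cells nicotinamide beforehand.

Here f has been measured and is close to one. The defined mixture also lacks NAD⁺, so the bait cannot lower it. The expression reduces to B/P ≈ a, and nicotinamide has nothing to improve.

She should read the blot as usual, subtracting the tag-only signal and dividing by input, corrected for the fraction loaded. SIRT2 does not detectably retain this acetylated protein under these conditions, although a transient interaction could be lost during washing.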